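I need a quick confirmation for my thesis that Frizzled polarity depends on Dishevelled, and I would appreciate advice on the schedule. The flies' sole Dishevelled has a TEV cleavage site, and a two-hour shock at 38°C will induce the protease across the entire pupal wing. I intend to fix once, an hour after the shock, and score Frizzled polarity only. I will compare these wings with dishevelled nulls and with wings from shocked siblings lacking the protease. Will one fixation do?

Yes, for this readout it will. A lone late sample misleads when the response has already passed. Prickle is the example: it enters the cytoplasm after Dishevelled is cut, returns to membranes within the hour, and shows no such release in nulls. But you are scoring Frizzled polarity, which keeps declining toward the null level over that hour without bouncing back. Waiting makes your effect easier to see.

Your comparisons are also in order. You are not relying on a second copy for protection, and the siblings are separate animals, out of reach of any effect passed between cells.

Stage all three groups to the same age. Shock the experimental pupae and their siblings together, keeping to two hours because longer is lethal. Fix after the hour of recovery and check that Dishevelled has gone from junctions. Score Frizzled polarity blind in the same region of each wing, using one mean per animal, and ask whether it has dropped from the sibling value toward the null value. Go ahead with the single fixation.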